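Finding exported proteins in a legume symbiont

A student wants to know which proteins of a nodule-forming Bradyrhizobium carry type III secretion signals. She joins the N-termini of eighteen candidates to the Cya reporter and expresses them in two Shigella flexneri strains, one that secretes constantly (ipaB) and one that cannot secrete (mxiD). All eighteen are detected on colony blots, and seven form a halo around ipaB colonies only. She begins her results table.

Reporting eleven negatives could discard real signals, because secreted fusions often make no halo. Grow all eleven in liquid, in both strains, and immunoblot pellets beside supernatants concentrated about 25-fold. For each construct, confirm that cAMP receptor protein stays in the pellet and that IpaD reaches the ipaB supernatant.

Then weigh each supernatant band against its pellet, allowing for concentration and comparing with known secreted and non-secreted fusions. A signal requires that a clear share leaves ipaB cells but not mxiD cells. A trace from a very abundant fusion does not count.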